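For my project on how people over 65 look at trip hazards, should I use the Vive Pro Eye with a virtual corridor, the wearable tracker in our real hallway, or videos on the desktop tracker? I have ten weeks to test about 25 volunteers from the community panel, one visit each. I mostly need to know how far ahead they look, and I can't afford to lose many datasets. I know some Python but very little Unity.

I would use the wearable tracker in your real hallway. How far ahead people look depends on actually walking and placing their feet, and this option preserves that without spending your ten weeks learning Unity.

Lay out about 10 metres with two or three low foam obstacles, and put discreet distance marks along the edge every half metre. After two practice walks, record 10 to 12 per person, varying the obstacle positions. A phone filming from the side, synchronized by a light flash visible to both cameras, gives you the walker's position. Make your main measure the distance to each obstacle when it is first fixated, which you can code by hand and summarize in Python. Screen for falls and balance problems, have a spotter walk just behind, and check that your ethics approval covers obstacles.

Your likeliest causes of lost data are glasses, drooping eyelids and downward looks that leave the camera's view. Ask about eyewear when booking, and check whether the tracker fits over glasses or takes corrective lenses. Record who normally wears bifocals or varifocals, since these affect how people view the floor. Keep sunlight out, check accuracy on floor targets at one, two and four metres, and replay a recording before each person leaves, while you can still repeat it.

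Allow two weeks for piloting with two or three older volunteers, six for testing and two for rebooking. Recruit about 30 to keep 25, and code as you go, because it can take longer than the testing.

The desktop tracker is your fallback if the pilots track badly or walking is unsafe. It should lose the fewest datasets, but it tells you which hazards people notice rather than how far ahead they look when walking. The Vive is better only if you need hazards to appear suddenly and someone can build the corridor, and even then older people may walk more cautiously in it.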